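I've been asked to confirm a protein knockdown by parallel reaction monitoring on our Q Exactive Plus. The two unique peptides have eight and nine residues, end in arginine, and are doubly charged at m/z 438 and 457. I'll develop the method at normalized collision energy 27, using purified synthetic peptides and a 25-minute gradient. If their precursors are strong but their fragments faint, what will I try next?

Incomplete digestion is the standard suspect, but synthetic peptides need no digestion, so I can drop that.

My instinct would be to add energy. Yet that assumes I'm on the rising side of a curve whose gentle end I haven't seen. Where forcing a process also encourages a competing one, too much drive looks just like too little. Enamel regrowth comes to mind: a very rich mineral solution can give jumbled deposits where a slower one gives ordered crystals, probably because spontaneous precipitation swamps guided growth.

My competing process would probably be further breakup of the fragments I want to count. Going higher would then weaken them more. I might abandon both peptides, or settle for an assay that can't tell partial knockdown from complete loss.

On this instrument, short, doubly charged, arginine-terminated peptides at these masses usually yield most at a direct energy of 10-12. Normalized 27 converts to about 21-22 for mine, so trimming a few units won't be enough. I'll enter direct values, starting at the floor of 10 and adding 2 each injection until signal is plainly falling. I'll plot the strongest fragments separately and summed. If there's only a decline, I'll log 10 as a maximum at the instrument limit. Then I'll choose a fragment that is clean in cell digest and set the energy from its own curve.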